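Judging whether a nuclear protein is released selectively

In HeLa cells, TNF plus Smac mimetic moves GFP-tagged RARγ into the cytoplasm while its paralog RARα stays mostly nuclear. In mouse embryonic fibroblasts, TNF plus cycloheximide and z-VAD moves both. Imaging RARγ alone makes these responses look alike, but shows neither selective release nor a shared mechanism.

Blocking cIAP function, as Smac mimetic does, is enough to put RARγ in the cytoplasm. Why the cycloheximide cocktail moves both receptors is not established. It could be nonspecific escape or regulated export of both, which a paralog cannot distinguish. Cell type, tagging or timing, rather than the stimulus, could also explain why RARα behaves differently.

When a death stimulus moves your protein out of the nucleus, proceed as follows.

1. Choose a nuclear paralog as a comparator, and match cell type, labeling and timing across treatments. Establish resting localization in those cells, since RARγ is already partly cytoplasmic in L929 cells and bone marrow-derived macrophages.

2. Set up vehicle and every cocktail. Workable concentrations are 30 ng/ml TNF, 10 nM Smac mimetic, 10 µg/ml cycloheximide and 20 µM z-VAD. Two hours works for imaging with Smac mimetic. For other treatments, sample several times before cells rupture.

3. Image both proteins under each treatment. If only the target moves, report selectivity relative to that paralog. If both move, add an inert nuclear reporter: escape suggests general leakage or transport failure, while retention suggests shared regulation. If neither moves, confirm the treatment worked and image later. If you cannot compare them, report localization with selectivity untested.

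4. Where release is selective, the usual search for a pathway is appropriate. Single ingredients, inhibitors and mutants are a workable way to narrow it down, because release need not depend on cell death. Smac mimetic alone releases RARγ in HT-29 cells, and necrostatin-1 blocks necroptosis under TNF, Smac mimetic and z-VAD without preventing release.

5. Test function separately, even where both proteins move. One workable approach is depletion under each treatment, followed by rescue with a cytoplasmic mutant. A protein released without selectivity can still act: RARγ contributes to death under TNF, cycloheximide and z-VAD in fibroblasts lacking TRADD, although it matters little under that cocktail when TRADD is present.

This contrast is known for one receptor pair in cultured cells. It is not established for unrelated nuclear proteins, FasL or TRAIL. Claim selective release only for the treatments and cells in which your target moves and its comparator stays nuclear.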